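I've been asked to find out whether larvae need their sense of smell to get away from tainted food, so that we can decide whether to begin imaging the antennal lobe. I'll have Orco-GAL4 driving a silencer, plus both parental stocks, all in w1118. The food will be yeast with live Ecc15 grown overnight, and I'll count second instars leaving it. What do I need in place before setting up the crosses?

Ordinarily I'd use agarose to keep background odors down, but normal second instars stay on Ecc15 yeast on agarose. Silenced and control animals would look alike, and I might wrongly drop the imaging. They leave the same food quickly on LB or apple agar. My best guess is that the plate feeds the stationary cells enough to make a cue, though it might instead affect the larvae. I can't assume that the cue is a smell.

So I need a working baseline first. I'll bring the pellet to OD600 200 in PBS, stir 100 µL into 0.5 g of yeast, and give 100 µL patches half an hour on the plates at room temperature. Then I'll follow the parental stocks for 2.5 hours on LB and agarose, with clean yeast on each.

On LB, I'm looking for upwards of four in five to leave Ecc15 while the clean-yeast groups stay. If nobody leaves, I'll recheck the dose and try plain w1118 with fresh Ecc15 on LB. Once the controls escape, I'll test the silenced larvae on LB and base the imaging decision on that.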